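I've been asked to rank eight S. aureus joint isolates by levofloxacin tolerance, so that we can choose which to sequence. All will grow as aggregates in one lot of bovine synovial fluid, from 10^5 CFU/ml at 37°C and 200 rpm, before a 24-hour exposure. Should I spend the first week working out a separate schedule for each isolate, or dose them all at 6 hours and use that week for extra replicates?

A shared schedule looks fair, but it assumes that eight things which build themselves up over time all do so equally fast. Where rates differ, a common deadline catches each at a different point. Replication then makes the comparison more precise without making it like for like.

What is being built here is the aggregate. About 6 hours usually gives 5–30 µm, and about 9 gives visible clumps. A quick isolate might already have clumped while a slow one is still in small clusters. If size affects killing, my ranking would partly record speed of aggregation, and we could search the genomes for an explanation of the wrong trait.

I'll spend the week on schedules, with size as the signal to dose. Reports from other labs are inconsistent, so those hours only tell me where to start looking. For each isolate I'll examine whole wells in the final plate and take SYTO 9 confocal images before, at and after 6 hours. Its dosing time will be when most cells lie in 5–30 µm aggregates and no clumps show. I won't use poor killing as a sign of readiness, as that would build in the answer. Dispersed counts at dosing will give each isolate its baseline. Visible clumps belong to real infections too, so I'll dose another set at that stage before calling any isolate generally more tolerant.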